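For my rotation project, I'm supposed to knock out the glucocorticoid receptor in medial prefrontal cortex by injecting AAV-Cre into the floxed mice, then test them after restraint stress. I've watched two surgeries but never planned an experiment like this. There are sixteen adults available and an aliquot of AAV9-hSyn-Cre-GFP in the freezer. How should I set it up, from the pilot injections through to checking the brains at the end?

Pilot four mice and keep twelve. Six per group only detects large effects, so request more now.

1. Confirm homozygous floxed genotypes and protocol approval, and order AAV9-hSyn-GFP as your control.
2. With supervision, inject 300 nl per side at 100 nl/min, around AP +1.9, ML ±0.3, DV −2.3 mm from bregma. Wait ten minutes before withdrawing. Compare roughly 1 and 5 × 10¹² vg/ml, since excess Cre is toxic.
3. After three weeks, stain for GR and NeuN. Choose the lowest effective dose.
4. Randomize the rest, balancing sex and litter, and wait four weeks.
5. Restrain for 30 minutes at a consistent morning time, sample corticosterone at 0, 30 and 90 minutes, and score behavior blind.
6. Perfuse, map GFP, confirm GR loss, and exclude misses by preset criteria.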